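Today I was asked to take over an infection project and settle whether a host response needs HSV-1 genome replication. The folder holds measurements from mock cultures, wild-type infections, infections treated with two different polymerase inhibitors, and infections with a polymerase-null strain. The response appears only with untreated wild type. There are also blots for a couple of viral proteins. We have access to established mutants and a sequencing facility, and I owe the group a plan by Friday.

A quick verdict of "replication required" would mistake three versions of one intervention for independent proof. Each leaves fewer templates and less viral RNA, and my response might simply need abundant expression. A couple of protein blots cannot exclude that. Above all, I need a virus that fails to replicate while still transcribing heavily.

First, I will repeat the existing conditions with an ICP4 mutant, which overproduces immediate-early RNA. A mutant with no immediate-early expression will test entry alone, and single ICP0, ICP22, and ICP27 mutants will test those regulators.

Second, I will measure genome amplification, viral gene classes, and the response everywhere. If I examine tRNA, I must score precursors separately, since the stable mature pool hides changes.

Third, I need total viral RNA, including from drug-treated cultures. I will add spike-ins to equal quantities of total RNA ahead of ribosomal depletion and verify that rRNA holds steady. My measure is (viral reads / spike-in reads) × 1,000,000. Scaling to library size would mislead me because these mutants shut off the host to different degrees.

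Fourth, I will tabulate what each infection completes. A single nonreplicating inducer rules out a strict requirement, whatever the polymerase blocks did. If they all fail, dependence is plausible, but it stays confounded unless some reach the viral RNA levels of inducing infections.

Fifth, if replication proves dispensable, I will list transcripts that are higher in every inducing infection than in the polymerase-null one, and test existing deletions against their parental strains. Nonsense mutants will not do, because they keep the RNA and overlapping noncoding transcripts. If no candidate is needed and induction follows total viral RNA, amount becomes my working hypothesis.

Finally, I will recheck the decisive mutant by genome qPCR and an independent response assay. Evidence for the amount explanation is thin and gives no threshold, so I should replicate the sequencing. Redundant products or a route peculiar to the mutant would remain possible, and replication might still contribute in normal infection.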